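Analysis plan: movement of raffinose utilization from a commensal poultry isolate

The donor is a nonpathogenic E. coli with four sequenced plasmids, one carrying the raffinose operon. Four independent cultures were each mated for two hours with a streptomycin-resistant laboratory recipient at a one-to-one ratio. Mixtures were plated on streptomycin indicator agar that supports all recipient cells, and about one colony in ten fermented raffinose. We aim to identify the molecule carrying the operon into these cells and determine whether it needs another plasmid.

The conventional analysis types colonies from a single recipient. Its weakness appears when transfer is near or below 10^-7 per donor, where selection can recover rare fusions and transpositions whose representation depends on the recipient. Such cases need colonies divided among several lineages, followed by fresh matings of each product from a common host.

Here, a tenth of recipients acquired the trait without any selection for it. Transfer is far too common to depend on rare rearrangements, so we will use the conventional analysis.

1. We will calculate transfer frequency for each mating as fermenting recipient colonies divided by all recipient colonies. Unmixed parent controls will be checked for donor breakthrough and spontaneous fermenters.

2. We will purify 30 fermenting colonies, drawn about equally from the four matings, and test for the operon and all four replicons. The number needed to detect a class of proportion p with 95% probability is ln(0.05)/ln(1−p), or 29 independent colonies for a class making up 10%. Colonies from one mating may be siblings, so this coverage is approximate.

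3. We will compare plasmid sizes and restriction patterns from each replicon profile with those of the donor. Evidence about when recipients influence the products is limited and conflicting, so the analyst should use these comparisons to verify that the plasmid arrived unchanged. Only recurrent altered plasmids would prompt a wider design.

4. We will mate a strain containing only the raffinose plasmid with a differently marked derivative of the recipient. Efficient onward transfer will establish self-transmissibility. Otherwise, we will compare the plasmid alone, with the candidate helper and with a transfer-defective helper. Transfer only with the intact helper will establish dependence.

5. We will report frequencies by mating, counts of each profile and detection limits for negative crosses. Conclusions will name the recipient and conditions, and will not be presented as rates in the bird.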